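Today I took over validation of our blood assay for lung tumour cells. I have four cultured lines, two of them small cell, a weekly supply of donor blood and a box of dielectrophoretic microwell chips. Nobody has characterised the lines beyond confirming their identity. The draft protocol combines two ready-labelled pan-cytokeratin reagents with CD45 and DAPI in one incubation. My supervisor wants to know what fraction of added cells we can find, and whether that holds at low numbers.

What worries me most is that I do not know how much cytokeratin these lines make. The draft covers plenty of isoforms, but each bound antibody brings only its own few dye molecules. In a low expresser, something like nine out of ten cells could sit on the chip unseen. I will therefore use two layers, letting several labelled secondaries pile onto each unlabelled primary.

Subclasses have to be settled before I buy anything. CK3-6H5, AE1 and AE3 are mouse IgG1, so I want a secondary that sees only IgG1. For CD45 I will take 5B1, an IgG2a. With HI30 or J33, I would be painting the leukocytes green as well.

Once the cells are trapped, fixed and permeabilised, everything happens at room temperature. My diluent will be PBS containing Fc receptor block, 1% BSA and 0.05% Tween 20. The primaries go on for 30 minutes, at 5 µg/mL to begin with, followed by three washes. Next come 20 minutes with 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, CD45-PE at about 1:11 and 0.5 µg/mL DAPI. I then wash three times, take images and accept only nucleated, cytokeratin-positive objects without CD45.

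I must tune concentrations, exposure and thresholds on the faintest line, alongside plain donor cells and a chip given no cytokeratin primaries. The brightest line would probably pass with either stain.

To answer my supervisor, I will add roughly 10, 100 and 1,000 cells of each line to replicate tubes. Percentage recovery is 100 × detected / spiked, and plotting detected against spiked will show linearity. For any poor performer, I will compare direct and indirect stains on matched aliquots and take a count before staining, since small cells may never reach the wells.

I may still miss a third to a half of weak cells, and all that lack cytokeratin. The evidence behind that estimate is narrow, so patient material will need its own check.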